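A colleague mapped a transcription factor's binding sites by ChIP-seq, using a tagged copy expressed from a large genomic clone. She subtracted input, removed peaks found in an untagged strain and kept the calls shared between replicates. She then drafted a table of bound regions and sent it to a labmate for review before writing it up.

This table risks presenting the factor's neighboring genes as targets. Transgene reads map across the clone's source interval, where extra copy number probably promotes background into peaks. Both controls can miss these, and replicates share them. Exclude that entire interval by default, then derive the motif from the other peaks. Reinstate a call only with independent support, such as a strong match near a distinct summit, provided matches are uncommon in random, equally sized windows there. Report the others as unresolved, because some may be real.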